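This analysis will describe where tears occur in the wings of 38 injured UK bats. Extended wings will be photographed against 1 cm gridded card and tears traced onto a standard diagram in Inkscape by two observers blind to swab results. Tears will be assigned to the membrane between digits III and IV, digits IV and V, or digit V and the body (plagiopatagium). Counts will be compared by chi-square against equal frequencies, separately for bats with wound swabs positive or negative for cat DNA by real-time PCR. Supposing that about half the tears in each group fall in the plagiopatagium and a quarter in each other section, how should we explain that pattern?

The pattern should be read as roughly what membrane area alone would produce. It would not show that the plagiopatagium is especially prone to tearing or that cats target it.

Testing against equal frequencies assumes that the three sections are equally large targets. The plagiopatagium is much the largest, making up roughly half of their combined area, with the exact share depending on species. Tears scattered at random would therefore fall approximately in the 2:1:1 ratio supposed here. With enough tears, the planned test would reject equality even if every square centimetre were equally vulnerable. For example, 60 tears split 30:15:15 give a chi-square of 7.5 and a P value of about 0.02 against equal counts, yet fit those area shares perfectly.

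Finding the same split in cat-positive and cat-negative bats is consistent with this explanation, since both groups have the same wing geometry. It does not imply that their injuries had the same cause.

We will therefore measure each section from the gridded photographs, using the intact wing where possible, and set expected counts in proportion to area. Results will be reported as tears per square centimetre, with confidence intervals obtained by resampling bats, because tears on one animal are not independent. Explanations involving tissue strength or the direction of attack will be considered only if a section has clearly more tears than its area predicts.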